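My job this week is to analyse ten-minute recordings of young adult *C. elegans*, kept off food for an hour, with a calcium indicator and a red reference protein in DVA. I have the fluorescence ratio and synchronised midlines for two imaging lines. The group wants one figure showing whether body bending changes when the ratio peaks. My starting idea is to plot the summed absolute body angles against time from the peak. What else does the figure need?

It needs three curves. In hungry adults crawling forward, DVA peaks come with a brief average gain in undulation and loss of turning, while summed bending shows no clear change. My single curve could miss exactly what the group is asking about.

So I'll turn reliable midlines into 24 signed angles and get eigenworms by principal component analysis of pooled wild-type postures. One set per imaging line is workable, but any direct comparison needs a shared set. I'll take off each angle's temporal mean, project, rebuild from the first two eigenworms and return the means. That gives undulation, and the leftover angles give turning. Each curve is then a sum of absolute angles, taken from undulation, turning or the untouched posture.

DVA also becomes more active during reversals and pauses, so both must go before I select peaks. I'll compare 1.5 seconds on either side, averaging within worms and then across them.

This won't tell me whether DVA drives the change or senses it. I'll draw the three curves together and write "associated with" in the legend.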